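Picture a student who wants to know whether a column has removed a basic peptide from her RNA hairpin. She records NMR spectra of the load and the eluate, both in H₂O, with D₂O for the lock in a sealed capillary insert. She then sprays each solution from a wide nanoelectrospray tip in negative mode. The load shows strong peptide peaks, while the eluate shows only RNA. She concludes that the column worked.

When should a vanishing peptide worry us? It should when the sprayed liquid contains D₂O, which can extinguish peptide anions, apparently by sodium adduction, and leave RNA standing. We would then want a matched run in ordinary water, and perhaps a 1 µm tip. But look at where her D₂O was. It stayed behind glass and never touched the sample. Both spectra already come from H₂O, and the load shows that she can see this peptide alongside RNA. She can report that the column reduced it below her detection limit.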